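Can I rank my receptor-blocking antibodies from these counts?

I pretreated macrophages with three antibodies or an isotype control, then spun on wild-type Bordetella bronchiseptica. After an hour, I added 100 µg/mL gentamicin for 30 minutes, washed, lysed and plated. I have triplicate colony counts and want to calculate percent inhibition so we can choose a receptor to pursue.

A ranking made now could dismiss an effective antibody, because surviving external bacteria pull inhibition toward zero. Internal bacteria may represent just 0.01% of input, so even rare survivors compete with your signal.

Repeat with 1 mg/mL gentamicin for 30 minutes. That dose has limited support, so first treat your full inoculum without cells at 0.25, 0.5, 1 and 2 mg/mL, wash, and plate everything. Adopt the lowest dose that repeatedly leaves no colonies. Skip the spin too, since it hastens cytotoxic damage that lets drug into macrophages. Then rank the antibodies.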